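When does the right band mean the wrong thing? I have been reading about mismatch repair, scored by restored cutting with the enzyme PstI. PstI can nick one strand of unrepaired DNA, and if the repair nuclease has nicked the other nearby, the pieces match those from real repair. Repair is overestimated.

The protease SPRTN supplies another case. Short blunt DNA prompts it to trim a tiny piece from histone H1, but the trimmed protein can run with the intact one, so an activator looks idle. A dye on the tail's tip reveals the cut. In both assays, the readout ignores what distinguishes two molecules.

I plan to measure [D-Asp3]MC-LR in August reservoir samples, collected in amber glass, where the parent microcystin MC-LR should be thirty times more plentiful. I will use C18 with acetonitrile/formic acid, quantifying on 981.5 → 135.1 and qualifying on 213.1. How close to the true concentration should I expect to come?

My identification also rests on properties that relatives could share, and anything sharing them gets added to the target. My peak is the band, and the extra molecules would be dmAdda isomers, which lack a methyl on the Adda backbone. They can accompany MC-LR, coelute with my analyte and give both fragments. I expect a high result if they are present, even with retention and ion ratio passing, though their usual abundance is uncertain.

I have no blank containing only the interference, so I need the equivalent of the well-placed dye: fragments that locate the missing methyl. I will quantify on 981.5 → 539.3, qualify on 375.2, and monitor the counterparts shifted by 14 Da, 553.3 and 361.2, in real extracts.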